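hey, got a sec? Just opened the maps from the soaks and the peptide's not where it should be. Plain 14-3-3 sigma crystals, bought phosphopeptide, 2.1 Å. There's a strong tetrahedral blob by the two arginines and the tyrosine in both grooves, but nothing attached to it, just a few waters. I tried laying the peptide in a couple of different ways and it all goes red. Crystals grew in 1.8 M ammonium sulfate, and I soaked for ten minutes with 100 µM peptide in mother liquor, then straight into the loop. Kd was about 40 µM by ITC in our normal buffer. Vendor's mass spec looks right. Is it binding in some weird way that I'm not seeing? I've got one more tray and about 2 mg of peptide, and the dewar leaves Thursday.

That blob is almost certainly sulfate sitting in the phosphate pocket. At 1.8 M it easily outcompetes 100 µM peptide, which would give only about 70% occupancy even in your ITC buffer. Model sulfate and keep this as your apo structure.

For Thursday, I'd do this:

1. Make a 20 mM peptide stock, roughly 80 µL if it's a ten-mer, and neutralise it, since residual TFA can wreck crystals.
2. Test a couple of crystals in sulfate-free liquor, starting with about 2 M sodium malonate at your current pH, which also helps cryoprotect. If they crack, transfer stepwise or try 25 to 30% PEG 3350.
3. Wash survivors through two or three drops, then soak in 2 to 5 mM peptide, freezing some after an hour and others overnight. Keep peptide in the cryoprotectant too.
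4. If they won't leave sulfate, try 5 to 10 mM peptide overnight in mother liquor, though the odds are worse.

Check the symmetry mates in your current map first, because soaking won't work if packing blocks the groove.

Also set up co-crystallisation today, with protein at 10 to 15 mg/mL and 1 to 2 mM peptide, in PEG conditions without sulfate or phosphate. PEG 400 with calcium chloride and HEPES often works for C-terminally truncated sigma. It may miss this dewar, but it's your best fallback.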